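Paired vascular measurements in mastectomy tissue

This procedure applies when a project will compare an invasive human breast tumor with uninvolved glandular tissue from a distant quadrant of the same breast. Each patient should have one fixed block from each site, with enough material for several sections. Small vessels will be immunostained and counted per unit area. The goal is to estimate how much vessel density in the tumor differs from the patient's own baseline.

Test your CD31 stain against CD36 before counting the series. Capillaries in normal lobules can be CD36-positive while CD31 and von Willebrand factor are undetectable. Invasive tumor vessels carry CD31 and are mostly without CD36, so a conventional stain can selectively lower the baseline.

1. Co-stain a few pairs for CD36, laminin and CD31, with routine and higher-sensitivity CD31 conditions. Outcomes vary by laboratory, so the choice must rest on our own slides.

2. Verify each CD36-only structure. Require a laminin sheath and at least one further sign: a lumen, red cells in single file or continuity with a CD31-positive vessel. CD36 is not exclusive to endothelium, and a share of stained cells is not a share of missed vessels.

3. Count by CD31 alone and then by either marker, deliberately including lobule interiors. This sampling matters most, because larger normal vessels and tumor vessels carry CD31 and would give false reassurance.

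4. Follow the result. If routine CD31 finds nearly all verified capillaries, keep it. If only the sensitive version does, low CD31 levels explain the gap in your material, and that version should be used at both sites. If both leave vessels out, try the either-marker count described below.

5. Stain both markers on the same section and set thresholds against controls with primary antibody omitted. This lets you recognize double-positive vessels and separate signal from background.

6. Remove adipocytes by their shape and use vimentin to exclude CD31-positive plasma cells. Count a vessel and its pericytes as one. These rules guard against overcounting.

7. Score stroma inside and between lobules separately, since pooling can conceal a lobular shortfall.

8. For each site, calculate m = CD36-only vessels / all vessels. As long as the two markers cover every vessel, (1 − m in tumor) / (1 − m in normal) gives the factor by which CD31 alone would inflate the comparison.

9. Give the CD36-only, CD31-only and double-positive shares so readers can see each marker's contribution. For projects on this branch, report either-marker density as the primary result.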